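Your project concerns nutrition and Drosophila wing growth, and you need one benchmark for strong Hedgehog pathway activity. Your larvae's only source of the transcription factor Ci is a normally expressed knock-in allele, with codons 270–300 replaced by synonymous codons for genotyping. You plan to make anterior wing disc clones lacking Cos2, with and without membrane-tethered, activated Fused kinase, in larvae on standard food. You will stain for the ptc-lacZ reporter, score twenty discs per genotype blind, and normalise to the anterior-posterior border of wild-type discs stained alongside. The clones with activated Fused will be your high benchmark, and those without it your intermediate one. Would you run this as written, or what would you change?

The first thing to examine is the Ci allele, since both benchmarks depend on it. Replacing codons 270–300 would be worrying if it altered the protein, because the amino-terminal region contributes to regulation by Suppressor of fused. These replacements are synonymous, however, so every binding surface and phosphorylation site is retained. Codon changes can affect splicing or translation, but the allele is stated to be normally expressed. I see no grounds for treating it as anything other than wild-type Ci.

Next is whether the two genotypes should really differ. Removing Cos2 prevents processing of Ci to its repressor and releases full-length protein, but Suppressor of fused still restrains it, so ptc-lacZ is typically induced only partly. Activated Fused relieves that remaining restraint. One might object that Fused normally needs Cos2 for its activation and stability, but a membrane-tethered, activated kinase is supplied precisely to bypass the upstream steps, and it can act on Ci without the scaffold. High and intermediate are therefore reasonable expectations. The high benchmark need only be strong and reproducible, and does not have to represent the pathway's absolute maximum.

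The measurement is also sound. Anterior cells are the ones that express Ci, and ptc-lacZ is a direct, graded readout of its activity. Endogenous Hedgehog contributes near the border, but that stripe is easily recognised in ordinary clone scoring. Wild-type discs stained alongside give a reference that the clones cannot distort, and twenty discs scored blind should resolve a difference of this size. Diet could influence signalling or reporter accumulation, but that belongs to the later comparisons, and standard food is the right condition for defining a reference.

I would run this as written, using the Cos2-deficient clones with activated Fused as the high benchmark and those without it as the intermediate one. I am fairly confident that they will separate clearly and in that order.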